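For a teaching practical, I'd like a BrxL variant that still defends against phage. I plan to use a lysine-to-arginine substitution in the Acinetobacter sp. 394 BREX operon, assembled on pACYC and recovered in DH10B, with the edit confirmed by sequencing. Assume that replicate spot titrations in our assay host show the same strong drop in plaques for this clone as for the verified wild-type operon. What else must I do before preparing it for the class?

You would need only the usual preparation. A full BREX assembly recovered in DH10B can carry unintended inactivating mutations, so a clone that failed to protect would call for whole-plasmid sequencing and, if damaged, rebuilding directly in ER2683. In the case you describe, protection equals that of the verified wild type, which shows that this copy still works. Remaking it would add nothing to the demonstration. Freeze a stock of the culture you tested, provide wild-type and empty-vector strains for comparison, and give the class this clone as your functional variant.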